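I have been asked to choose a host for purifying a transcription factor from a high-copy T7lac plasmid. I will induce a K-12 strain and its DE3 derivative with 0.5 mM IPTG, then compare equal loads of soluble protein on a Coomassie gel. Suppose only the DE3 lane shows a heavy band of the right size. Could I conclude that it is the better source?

Inclusion bodies would be the standard concern, but I am comparing soluble fractions.

The blank-looking lane tempts me to read a zero, and supposedly inactive systems often keep enough activity to affect a sensitive test. A repressed gene for a potent enzyme can still inhibit yeast growth, probably by leaking. Likewise, this kind of plasmid can make above-native, IPTG-adjustable amounts without T7 polymerase, enough to drive a reporter.

That misleads only when the conclusion depends on absence, and mine is a ranking of yields. The plain strain may well contain some factor, but an amount too small to see cannot exceed a heavy band. I would choose the DE3 host, induce at 0.5 mM, and scale up for purification.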